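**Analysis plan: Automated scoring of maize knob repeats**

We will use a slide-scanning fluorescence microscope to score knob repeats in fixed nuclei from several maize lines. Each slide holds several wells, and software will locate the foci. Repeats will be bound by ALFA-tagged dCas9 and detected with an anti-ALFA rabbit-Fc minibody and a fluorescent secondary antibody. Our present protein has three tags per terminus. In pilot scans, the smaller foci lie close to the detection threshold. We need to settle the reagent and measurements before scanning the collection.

**Reagent choice.** We will use six ALFA tags at each terminus. Under two-layer detection, signal rises almost proportionally from three to twelve total tags, so keeping our present protein would cost about half the attainable brightness and could leave small foci uncounted. Short linkers alone offer no measurable gain. Twelve tags per terminus are excluded because they give weaker labelling with more background.

1. We will produce a protein comprising six tags, dCas9, six tags and a histidine purification tag, with five-residue glycine-serine linkers between ALFA copies.

2. Each validation slide will carry the new protein, the present protein and no-guide controls in separate wells. Protein concentrations will be matched, and guides will include Atto550-labelled tracrRNA.

3. After binding, washing, post-fixing and blocking, we will apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber.

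4. We will wash three times for five minutes in PBS, apply Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, and wash again. These dilutions are starting points for titration against the no-guide wells.

5. Slides will be dehydrated, air-dried, mounted with DAPI and scanned at fixed, unsaturated exposures.

6. We will confirm that green and red foci coincide, then measure 25 to 50 nuclei per protein. Background will be sampled within each nucleus, outside the foci.

7. To compensate for slide variation, we will calculate relative signal as (green foci − green background) / (red foci − red background).

8. We will adopt the new protein if both this ratio and absolute green brightness improve while background remains acceptable. The ratio alone could conceal poor DNA binding.

**Limits.** The expected doubling rests on one abundant plant centromere repeat, which is why we will verify it on knobs. Totals between twelve and twenty-four tags and longer linkers remain untested. We will draw no conclusions about single-copy targets or live cells.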